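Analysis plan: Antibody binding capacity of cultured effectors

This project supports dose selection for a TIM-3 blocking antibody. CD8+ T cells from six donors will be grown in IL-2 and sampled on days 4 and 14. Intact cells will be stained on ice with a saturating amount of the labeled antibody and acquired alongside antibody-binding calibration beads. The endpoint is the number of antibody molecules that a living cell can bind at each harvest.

Measurement. Conventional surface staining will be the sole readout. We considered whether total protein should also be measured, as it must be when the question is whether expression changes with culture age. In that situation, TIM-3 retained inside late effectors can make an overall increase look like a decrease. Our endpoint counts only sites that an antibody can reach on a living cell, so the internal pool introduces no error.

Calculation. We will select viable CD8+ singlets and convert their median fluorescence to antibody binding capacity using the bead curve from the same session. The matching fluorescence-minus-one value will be converted in the same way and subtracted. Each donor will contribute one ratio of day 14 to day 4 capacity. We will show all six ratios and their geometric mean, with a 95% confidence interval calculated on the log scale.

Interpretation. A ratio below one will mean that older cells present fewer sites to the antibody at harvest. Conclusions will concern accessible TIM-3 and will not extend to cellular content or signaling activity.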